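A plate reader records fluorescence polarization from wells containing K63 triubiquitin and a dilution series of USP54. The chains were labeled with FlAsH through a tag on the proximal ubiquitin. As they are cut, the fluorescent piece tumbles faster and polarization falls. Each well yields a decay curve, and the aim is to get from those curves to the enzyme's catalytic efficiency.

Ordinarily you would plot decay constants against enzyme concentration, but here that describes USP54 impaired by FlAsH. Well below KM, d[S]/dt = −(kcat/KM)[E][S], so k_obs = (kcat/KM)[E]. Impairment therefore enters the slope itself, and no established factor corrects it.

Remake the chains with TAMRA–maleimide on a single C-terminal cysteine of the proximal ubiquitin. Before choosing enzyme concentrations, verify by Coomassie that they react as fast as unlabeled chains. Then follow 50 nM substrate across roughly 0.06–4 µM USP54, taking kcat/KM from the slope's linear range.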